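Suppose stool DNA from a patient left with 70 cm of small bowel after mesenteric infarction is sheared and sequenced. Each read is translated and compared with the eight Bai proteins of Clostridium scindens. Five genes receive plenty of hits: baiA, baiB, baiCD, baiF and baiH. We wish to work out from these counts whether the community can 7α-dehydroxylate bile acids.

Declaring five of eight sufficient would mistake resemblance for function. Each count equals pathway reads plus matching homolog reads. These five genes belong to large families, so the second term can plausibly supply them all without any producer. The decision therefore falls to the more specific baiE, with baiG and baiI as corroboration that some producers lack.

Pathway reads, in turn, register only when they resemble a reference. Hence add Oscillospiraceae, Dorea and Eubacterium c-25 proteins before trusting zero baiE. Looser matching would enlarge the homolog term. This reasoning is partly inference, so test it by measuring stool bile acids.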